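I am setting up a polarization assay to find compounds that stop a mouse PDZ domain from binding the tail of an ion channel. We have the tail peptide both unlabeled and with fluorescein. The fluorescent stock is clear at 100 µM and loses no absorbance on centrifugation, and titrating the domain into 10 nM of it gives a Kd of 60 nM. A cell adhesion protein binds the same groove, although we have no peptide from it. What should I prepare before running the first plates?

Use the fluorescent channel peptide you already have. Borrowing a tracer from another partner helps when the peptide of interest becomes insoluble with a dye, or binds so weakly that little is bound at an affordable protein concentration. Your labeled peptide stays dissolved and binds at 60 nM, so there is no reason to order the adhesion peptide.

Calculate total protein as P = Kd × f/(1 − f) + f × L, with f the bound fraction and L the total tracer. For half binding of 10 nM tracer, you need 60 + 5 = 65 nM domain.

Next, titrate the unlabeled tail to roughly twenty times its expected inhibition constant, a little over 1 µM. Look for a sigmoidal decline toward the reading for tracer alone, and use this peptide as your positive control. Obtain affinities by fitting the full competitive equilibrium, since IC50 values overstate inhibition constants.

Repeat these checks in your plates at the final DMSO concentration. Then run the compounds, and confirm hits by pull-down with the channel protein.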